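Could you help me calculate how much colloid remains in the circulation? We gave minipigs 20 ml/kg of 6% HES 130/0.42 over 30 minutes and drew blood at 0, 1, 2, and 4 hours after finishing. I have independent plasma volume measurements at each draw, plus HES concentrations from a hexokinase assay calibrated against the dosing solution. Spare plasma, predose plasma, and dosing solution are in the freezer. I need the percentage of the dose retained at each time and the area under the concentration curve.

Remeasure the concentrations before calculating either quantity. Hexokinase counts only unsubstituted glucose, and the starch left in blood is more substituted than your dosing solution. Most of that difference develops during the infusion itself. Expect total-glucose results about 15–30% higher at your zero-hour draw and through the next four hours. Your present figures could therefore understate both retention and area by around a fifth, making starch that is still circulating appear to have left during dosing.

1. Digest the spare plasma in hot alkali, precipitate with ethanol, hydrolyze in acid, and neutralize. Prepare dosing-solution standards alongside it. Measure unsubstituted glucose, U, with hexokinase and total glucose, T, with o-toluidine in each hydrolysate.

2. Verify that the dosing solution gives U/T close to 0.58, which is one minus its starting degree of substitution, DS₀.

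3. Spike ice-cold predose plasma with that solution and process it straight away. Matching results here, alongside a gap after dosing, support a change in the starch. Do not use the zero-hour draw to check agreement or adjust either assay.

4. Adopt the o-toluidine HES concentration, C, for all four draws.

5. Compute DS = 1 − U/T from the glucose readings. The ratio of C to the hexokinase concentration is (1 − DS₀)/(1 − DS), although this uses the same measurements and offers no separate validation.

6. Test the step from dosing solution to zero hours apart from the later drift. Locating its onset would require sampling during a future infusion.

7. Calculate percentage retained as 100 × C × plasma volume/dose. Use mg/ml for C, ml/kg for volume, and 1,200 mg/kg for your dose. For the zero-to-four-hour area, multiply each interval's duration by the mean of its two concentrations and add the products.

Please don't simply scale up the old results. The range I gave has limited support, and the reassay will show what holds in your minipigs.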